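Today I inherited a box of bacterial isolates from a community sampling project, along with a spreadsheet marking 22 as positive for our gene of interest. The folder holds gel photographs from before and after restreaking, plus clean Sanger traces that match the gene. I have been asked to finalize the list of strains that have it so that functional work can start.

My first impulse is to sign off, but nothing here measures how much of the gene is present. Template at a thousandth or a millionth of a carrier's level could outlast repeated streaking and give these same traces.

I need copies per genome. I will run calibrated qPCRs for the target and single-copy tuf, with a known carrier, a noncarrier and an extraction blank, then divide target copies by tuf copies. About one or more earns a place on the list, and about 0.001 or less gets labeled "trace". Those are only working boundaries, so I will check representative and borderline strains by genome sequencing.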